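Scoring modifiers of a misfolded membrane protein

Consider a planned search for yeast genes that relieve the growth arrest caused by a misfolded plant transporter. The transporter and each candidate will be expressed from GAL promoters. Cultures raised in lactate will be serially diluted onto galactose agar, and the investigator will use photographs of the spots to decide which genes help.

Sparse spots need not mean failure. In some yeast aggregation models, suppressors induced alongside the harmful protein give scattered colonies unless first cultured overnight in galactose. To learn whether this transporter behaves similarly, split cultures of empty vector, a candidate and any known suppressor. Give half of each 2% galactose overnight, then spot both halves at equal density. Count scattered colonies against the corresponding vector before rejecting a gene. Retain direct plating if it already gives uniform rescue. If only preinduction does, with the vector still inhibited, preinduce the entire screen.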